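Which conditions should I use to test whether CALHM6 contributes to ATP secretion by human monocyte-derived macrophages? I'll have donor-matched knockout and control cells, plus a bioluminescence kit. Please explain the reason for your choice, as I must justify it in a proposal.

Brief calcium removal triggers CALHM1 but misses mouse CALHM6-dependent release, so a negative cannot exclude a role. The cause is unknown: too little channel may reach the surface, or calcium removal may simply trigger it poorly.

What works in resting mouse marrow-derived macrophages is three hours in calcium-containing medium with 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156. Measure each genotype's rise over ARL 67156 alone, subtract the knockout's from the control's, and compare LDH. Whether this carries over to human cells is open, so propose it as a pilot.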